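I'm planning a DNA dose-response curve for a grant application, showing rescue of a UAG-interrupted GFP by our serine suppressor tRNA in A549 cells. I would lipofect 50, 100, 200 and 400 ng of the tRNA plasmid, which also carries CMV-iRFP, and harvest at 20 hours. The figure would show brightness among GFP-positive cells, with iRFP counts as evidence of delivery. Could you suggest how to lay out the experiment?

Plot the GFP-positive percentage of all live cells instead. Expect that Pol II marker to cost you many rescued cells in lipofected A549, even though iRFP counts and brightness among responders look normal at 20 hours. Pair every dose with equal copies of the same plasmid minus the marker cassette, bringing all wells to one DNA total with promoterless filler. If the marked curve sits lower, first try co-transfecting iRFP separately, and check against the marker-free curve, since recovery is unproven. Base the grant's rescue claim on those percentages.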